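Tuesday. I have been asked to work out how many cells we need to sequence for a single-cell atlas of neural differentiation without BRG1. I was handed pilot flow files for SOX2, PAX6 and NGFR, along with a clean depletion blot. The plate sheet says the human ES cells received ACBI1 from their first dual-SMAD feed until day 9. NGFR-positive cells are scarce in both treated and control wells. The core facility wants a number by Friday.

A quick calculation would treat crest as vanishingly rare, and I would order a huge run on cultures that may never show the phenotype. The pilot began degradation with the cue. That can be too late, whether because some BRG1 survives the opening hours or because chromatin takes longer to respond. The blot cannot reassure me on either point.

So I need a new pilot first. I will give 0.5 µM ACBI1 a full day before induction and maintain it, alongside DMSO. At induction I want to see BRG1 gone and OCT4 and NANOG intact. I will also repeat the original schedule to test onset, and wash out pretreated wells on days 0 and 3 to test duration, checking protein recovery.

I expect crest with continuous dosing and the later washout, perhaps a tenth of cells. That expectation comes from a single line, so I will use our own NGFR-positive, SOX2/PAX6-negative fraction. Cells to recover will equal crest cells wanted divided by that fraction. I will ask the core to wait.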